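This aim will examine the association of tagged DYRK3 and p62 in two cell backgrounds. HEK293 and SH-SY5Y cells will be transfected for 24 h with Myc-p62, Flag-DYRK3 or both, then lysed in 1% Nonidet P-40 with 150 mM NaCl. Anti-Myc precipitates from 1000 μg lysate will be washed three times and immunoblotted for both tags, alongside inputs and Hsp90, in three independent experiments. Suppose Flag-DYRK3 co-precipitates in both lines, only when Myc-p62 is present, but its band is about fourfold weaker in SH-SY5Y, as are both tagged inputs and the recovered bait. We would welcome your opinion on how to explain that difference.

The informative quantity is co-precipitated DYRK3 relative to recovered p62. Both fall about fourfold in SH-SY5Y, so that ratio is unchanged, and the inputs show that the shortfall precedes precipitation. Overexpression can promote associations that endogenous proteins would not form, but this aim concerns the tagged proteins, and that possibility does not affect the explanation for their band intensities.

With comparable Hsp90 loading and unsaturated blots, there is no evidence of weaker association in SH-SY5Y. The tagged proteins associate in both backgrounds, and the fainter band is best explained by less tagged protein per microgram of lysate, most likely because SH-SY5Y cells transfect less efficiently than HEK293.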